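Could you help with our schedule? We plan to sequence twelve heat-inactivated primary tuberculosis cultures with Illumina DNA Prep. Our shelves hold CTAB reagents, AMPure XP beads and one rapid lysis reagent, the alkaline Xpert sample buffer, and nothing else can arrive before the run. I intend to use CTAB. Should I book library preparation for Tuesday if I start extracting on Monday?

Most people would worry that you are spending a day on extraction with a quick reagent to hand, but yours is Xpert buffer, whose extracts fail library preparation.

Passing over a harsh treatment can be a mistake, because a measurement often needs only a remnant of the specimen. With GenoLyse, another alkaline reagent, it would be: after ethanol precipitation and bead clean-up, those extracts can sequence as well as CTAB's, though nobody knows why.

That reprieve requires usable DNA to come through the particular treatment. Xpert extracts fail after either precipitation or CTAB purification, even when the measured yield is high, and a 600 bp mycobacterial PCR flags them too. You would be giving up nothing useful. Use CTAB directly on the inactivated cells, allow more than eight hours from Monday morning, and book the libraries for Tuesday.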